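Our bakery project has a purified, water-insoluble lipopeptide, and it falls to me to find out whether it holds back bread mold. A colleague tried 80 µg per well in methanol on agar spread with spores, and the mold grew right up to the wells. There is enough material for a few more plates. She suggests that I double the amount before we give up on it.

I should try much less before trying more. A hydrophobic peptide can clear agar at a modest dose and leave no zone at ten times as much, so her blank doesn't establish inactivity. Evidence for this is slim, and I don't know that it extends to molds, but checking is cheap. I'll run 0.08, 0.8, 8 and 80 µg side by side from one stock, in equal volumes, with a methanol control. If anything inhibits, I'll use twofold steps to find where inhibition starts and where it stops, and report both limits.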